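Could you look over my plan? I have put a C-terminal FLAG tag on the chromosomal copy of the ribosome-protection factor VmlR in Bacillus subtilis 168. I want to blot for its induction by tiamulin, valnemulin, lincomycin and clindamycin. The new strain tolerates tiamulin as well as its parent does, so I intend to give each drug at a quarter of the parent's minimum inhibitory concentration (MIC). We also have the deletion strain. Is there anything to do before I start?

Yes, measure MICs for the parent, FLAG strain and deletion side by side on all four drugs. A tag can spare resistance to one drug while cutting resistance to its analogue roughly eightfold, so your planned valnemulin dose could stop growth. How often this happens is unknown.

Run twofold dilutions from the deletion's MIC to twice the parent's. If plates are scarce, keep every drug and tailor the ranges, centring the FLAG strain's about fourfold below the parent's MIC and reaching at least 32-fold below.

For each drug, report loss (parent MIC divided by FLAG MIC) and retained protection (FLAG MIC divided by deletion MIC). Believe a single twofold step only if it repeats.

Some loss is acceptable for following induction, provided the strain stays well above the deletion on all four. Redesign the tag if it comes close, or if you need native activity.

Then set each dose series from the FLAG strain's own MIC, going down to 1% or below, and choose exposures using growth curves and blots together. Compare any later mutants with the FLAG strain.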